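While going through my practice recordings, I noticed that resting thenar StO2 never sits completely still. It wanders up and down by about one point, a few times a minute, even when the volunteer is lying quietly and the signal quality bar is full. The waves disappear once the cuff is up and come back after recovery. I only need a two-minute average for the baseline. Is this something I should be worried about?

No, that's normal. Slow waves of about a point, a few times a minute, are almost certainly vasomotion, the rhythmic tightening and relaxing of small vessels, along with ordinary swings in sympathetic tone and blood pressure. Their disappearance under the cuff fits, because they depend on blood flow, whereas instrument noise would carry on.

Your two-minute average spans several cycles, so they will largely cancel out without any filtering. Use the two minutes just before inflation each time, and only wait longer if the trace is still drifting steadily in one direction.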